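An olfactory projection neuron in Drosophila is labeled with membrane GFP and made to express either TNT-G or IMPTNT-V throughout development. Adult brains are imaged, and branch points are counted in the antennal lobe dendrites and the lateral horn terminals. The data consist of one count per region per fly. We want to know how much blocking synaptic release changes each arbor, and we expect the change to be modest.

Consider one region at a time, since dendrites and terminals can respond oppositely. Let R be the mean count with only the driver and reporter. Suppose the inactivated construct adds c branches and the active construct adds a. Their means are then

I = R + c and T = R + a.

Subtraction gives T − I = a − c, which equals the total change only when c is zero. That is not guaranteed, because IMPTNT-V can slightly affect branching and may be weakly active. If c = a/5, a fifth of the change disappears. If c = a, all of it does.

Two means cannot determine three unknowns, however many flies are counted. We must therefore measure R in reporter-only flies of the same background, which gives

a = T − R, c = I − R, and a − c = T − I.

Report all three with confidence intervals, and neglect c only when its interval excludes meaningful shifts. Evidence for a nonzero c is sparse, and its cause is unsettled, so estimate it afresh for each neuron.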